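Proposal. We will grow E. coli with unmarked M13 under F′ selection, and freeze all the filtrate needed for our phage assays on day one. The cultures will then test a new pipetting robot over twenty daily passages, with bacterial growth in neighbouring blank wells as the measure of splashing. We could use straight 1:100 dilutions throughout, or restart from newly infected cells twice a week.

Review. Prolonged passage can shed an element that is unselected and imperfectly inherited. This is probably how M13 vanishes from most populations, even when it improves growth and F′ is retained. Work that depends on it calls for about 1% uninfected ancestor at each transfer, and for direct assays, because the cultures may stay vigorous after it has gone.

Loss may well occur here, but it could mislead only if a later measurement needed phage. Yours will already be in the freezer, and a splashed bacterium clouds a blank well whether infected or not. Use straight dilutions, with no restarts, added ancestor or phage monitoring.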